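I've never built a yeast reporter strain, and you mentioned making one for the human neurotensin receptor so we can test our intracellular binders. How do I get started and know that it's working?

Start by requesting an established GPCR reporter strain, ideally lacking STE2, SST2 and FAR1 and carrying a pheromone-responsive fluorescent reporter. Introduce human NTSR1 under a strong constitutive promoter by lithium acetate transformation, and compare Gpa1 chimeras ending in the last five residues of Gq or Gi. Keep one marker free for your binders.

Test three colonies with 1 nM to 30 µM neurotensin(8-13) for four to six hours, in medium buffered near pH 6.8. You want a reproducible, saturating response, ideally fivefold or more, that is absent without receptor and blocked by SR48692. Then test binders at zero, EC50 and saturating agonist against an irrelevant binder. Even one that competes with G protein may raise the response by helping more receptor reach the surface, so check surface levels if the maximum rises.

Wild-type NTSR1 expresses poorly in yeast, so if nothing happens, try an alpha-factor leader or an expression-enhanced variant that still signals. HEK293T cells with IP1 detection are the fallback.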